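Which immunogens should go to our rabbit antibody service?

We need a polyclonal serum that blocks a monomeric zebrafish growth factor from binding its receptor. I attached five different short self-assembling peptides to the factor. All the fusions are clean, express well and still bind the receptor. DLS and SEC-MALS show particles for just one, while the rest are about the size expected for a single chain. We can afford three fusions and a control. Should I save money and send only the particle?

Calling the other four failures could cost you your best immunogen. Light scattering describes the protein in your buffer, and a fusion with no detectable assembly there can still raise a much better response than the plain antigen. Reversible association in tissue is one possible, unproven reason.

Your constructs have passed the checks that justify rejection: purity, solubility, yield and native binding. Note their sizes and keep all five, including the monomer peaks.

Next, put the receptor on an SPR chip. Flow each fusion and the plain factor over it at equal molarity, say 200 nM for two minutes, and wash for fifteen minutes. Divide the response by its value at the start of the wash and plot the natural logarithm against time. Simple binding gives a slope of −koff. Repeat roughly six times so you can distinguish a slightly shallower slope from noise. That, or a higher receptor ELISA signal, earns a construct preference, but an unchanged result does not disqualify it.

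If a few mice are available, give comparably labeled fusion and plain factor in opposite footpads, and compare each animal's popliteal nodes through 72 hours or longer. Stopping at 24 hours can give you the opposite ranking.

Then pick three different peptide types, including apparent monomers, guided by those clues and any earlier evidence that the peptides assemble. When undecided, take the smaller or more shielded scaffold to reduce antibodies against the carrier.

Give the control rabbits unfused factor with the same boundaries, dose and adjuvant. Judge the sera on receptor blocking, anti-factor titer and anti-scaffold titer. Support for this approach is limited and comes from mice, with no validated cutoffs, so see whether any of your screens actually anticipated the rabbit results.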